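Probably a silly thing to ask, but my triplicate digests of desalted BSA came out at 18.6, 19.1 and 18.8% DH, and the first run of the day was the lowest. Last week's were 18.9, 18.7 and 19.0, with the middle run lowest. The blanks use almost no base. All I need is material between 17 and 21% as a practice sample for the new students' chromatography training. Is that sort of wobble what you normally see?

Yes, that's normal, and very good repeatability. Both weeks average about 18.8 to 18.9%, with a standard deviation of roughly 0.2 percentage points, which small differences in pipetting and titration easily explain. One run has to be lowest, and yours changed position between weeks, so there's no sign of a first-run effect. All six are comfortably within your range.

To get the material ready for the students:

1. Make sure the enzyme is inactivated, then pool the digests so everyone gets the same sample.
2. Spin at about 10,000 g for 10 minutes and pass the supernatant through a low-binding 0.22 µm filter to protect the column.
3. Freeze single-use aliquots at −20 °C or below.
4. Run one beforehand, alongside undigested BSA, to set the loading and give the students a reference trace.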